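A 50 µm slice of fixed liver is easy to handle, but the enzyme MboI cuts its DNA poorly. A smaller nuclease works well in the same slice, possibly because it diffuses more freely. One reagent's success cannot vouch for another.

Antibodies applied to intact T cells likewise miss the receptor TIM-3 stored inside them. Older cultures can therefore seem to have less of it when they have more. Both methods report only the targets that they can reach.

**Exercise**

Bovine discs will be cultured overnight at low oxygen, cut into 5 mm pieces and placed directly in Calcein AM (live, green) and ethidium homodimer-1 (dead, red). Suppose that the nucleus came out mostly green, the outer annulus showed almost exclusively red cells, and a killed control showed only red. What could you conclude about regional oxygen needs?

**Solution**

The comparison involves two reagents and tissues of different density, so unequal access could imitate biology. Annulus matrix corresponds to the thick slice or cell membrane. Ethidium, like the smaller nuclease, may succeed where its partner fails, making a few dead cells look like the whole population. Nothing yet follows about oxygen.

Calcein is known to miss live outer annulus cells even in small pieces, probably because it penetrates poorly. Healthy tissue can read about 3% viable rather than 90%, and the killed control would be red regardless. Repeat with Collagenase P pretreatment (1 mg/mL, 1 hour, 37°C), adding fresh live controls for each region. Interpret a loss only where the matching fresh control exceeds roughly 85%.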